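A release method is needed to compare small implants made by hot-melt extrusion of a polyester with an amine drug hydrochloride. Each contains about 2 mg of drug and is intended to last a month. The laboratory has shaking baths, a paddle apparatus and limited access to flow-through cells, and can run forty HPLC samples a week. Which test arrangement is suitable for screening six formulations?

Use individual implants in sealed vials in the shaking bath, with three replicates per formulation. Paddle volumes would dilute 2 mg too far, and the flow-through cells are better saved for confirming your best two formulations.

- Start with 10 mL of PBS at pH 7.4, 37 °C and about 50 rpm, adding 0.02% sodium azide to prevent growth.
- Check that drug solubility in this medium is at least 0.6 mg/mL, since the free base may precipitate. Include some drug heated to mimic your extrusion, in case processing makes the salt less soluble. If either value is too low, increase the volume or add a little polysorbate 80.
- Sample on days 1, 3, 7, 14, 21, 28 and 35, replacing all the medium each time.
- Check the pH of the spent medium, because polyester degradation releases acid. If it falls by more than about 0.2, use a stronger buffer or more volume.

Each time point gives 18 samples, so the first week's 54 will spill into the second, after which you have room for standards and repeats. Confirm beforehand that the drug is stable in the medium for a week at 37 °C and during refrigerated storage.

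Weigh each implant, assay each batch and extract the remaining drug at the end, so you can distinguish incomplete release from low loading or degradation. Rank the formulations on initial burst, steadiness of release and total delivered by day 28.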